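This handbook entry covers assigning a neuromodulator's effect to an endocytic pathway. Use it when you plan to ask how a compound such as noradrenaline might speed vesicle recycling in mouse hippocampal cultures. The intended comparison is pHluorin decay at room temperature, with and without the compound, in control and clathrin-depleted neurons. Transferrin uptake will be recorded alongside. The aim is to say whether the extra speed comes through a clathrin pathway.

1. Calibrate first by plotting uptake and retrieval against measured clathrin in somata and boutons. Outcomes are inconsistent across labs, so our cultures need their own check.
2. Continue to roughly 90% somatic loss. At around 75%, transferrin uptake is mostly gone but retrieval is nearly unaffected, so a surviving drug effect could be assigned to the wrong pathway.
3. Compare compound and vehicle at both depths, scaling traces to their peaks because deep depletion reduces responses to long trains.
4. Validate any block with wild-type rescue, acid quenching and AP2 and dynamin staining. These test specificity, surface stranding and loss of other proteins, respectively.

Why does retrieval outlast transferrin uptake? Probably the leftover clathrin is enough to keep it going, though that remains unproven, and boutons may simply lose their clathrin later.

If the acceleration survives your deepest depletion, record only that it tolerates that loss. If it vanishes and returns with rescue, treat the accelerated retrieval as clathrin-dependent, and use acute inactivation before calling the role direct.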